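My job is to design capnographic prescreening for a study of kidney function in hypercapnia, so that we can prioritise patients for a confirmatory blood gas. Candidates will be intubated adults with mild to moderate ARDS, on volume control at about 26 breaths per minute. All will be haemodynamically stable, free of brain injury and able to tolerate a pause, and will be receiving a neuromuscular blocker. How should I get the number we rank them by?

Patients fighting the ventilator would be most people's first concern, but these are paralysed. What bothers me is reading a slow, uneven system through a very short window. The slowest parts tend to be underrepresented, and the resulting error differs between cases, so subtracting its average won't put them in the right order.

My window is an exhalation of under two seconds, and the slow parts are probably CO2-rich lung units that have barely mixed or emptied. Ordinary end-tidal PCO2 is about 11 mm Hg low in ARDS, and the gap happens to widen with hypercapnia. A flat correction could therefore overlook the very people we want.

If the gap were fixed dead-space dilution, much of it would persist however long I waited. In fact, a 10-second end-inspiratory hold plus a 4-second expiration abolishes essentially the whole average gap in non-severe ARDS, though the evidence is slim and confined, for ARDS, to COVID-19.

I'll specify 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, one hold, and a reading at the end of the first exhalation, after which the original settings go back. That value should average 1–2 mm Hg above arterial, with a standard deviation near 3. Anyone above 48 gets a blood gas first. This cutoff misses roughly a quarter of hypercapnic patients, so those below it will stay on the list at lower priority.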